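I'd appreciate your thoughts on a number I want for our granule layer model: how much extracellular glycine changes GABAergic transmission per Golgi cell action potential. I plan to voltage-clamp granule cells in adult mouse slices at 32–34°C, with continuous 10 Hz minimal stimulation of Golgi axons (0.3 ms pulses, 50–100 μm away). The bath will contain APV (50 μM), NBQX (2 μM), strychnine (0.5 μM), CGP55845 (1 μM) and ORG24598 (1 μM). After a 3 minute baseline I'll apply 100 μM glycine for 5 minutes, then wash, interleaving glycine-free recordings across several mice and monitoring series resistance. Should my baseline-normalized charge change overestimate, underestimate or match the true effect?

I first wonder whether each stimulus will still produce an action potential. Glycine could compete with strychnine, hyperpolarize Golgi cells and cause stimulation failures that resemble reduced release. But with a strychnine affinity of roughly 10–30 nM, 0.5 μM shifts the glycine response about twenty- to fiftyfold. That makes 100 μM act like a few micromolar, well below what appreciably activates these receptors. The pulse also excites the axon directly, so a small somatic conductance should barely affect recruitment. APV covers glycine's coagonist action at conventional NMDA receptors.

I also consider rundown during continuous 10 Hz stimulation, which would exaggerate a decrease if it continued beyond baseline. The interleaved glycine-free recordings measure exactly that drift, and series resistance monitoring covers deteriorating access.

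ORG24598 blocks GlyT1 while leaving GlyT2 available, so glycine can enter Golgi terminals and compete with GABA for vesicle loading. Any resulting decrease belongs to the effect being measured.

I therefore expect your normalized charge change to approximately match the true effect per action potential for this five-minute exposure at 10 Hz. I would average all trials, including failures, and express the result relative to the time-matched controls.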